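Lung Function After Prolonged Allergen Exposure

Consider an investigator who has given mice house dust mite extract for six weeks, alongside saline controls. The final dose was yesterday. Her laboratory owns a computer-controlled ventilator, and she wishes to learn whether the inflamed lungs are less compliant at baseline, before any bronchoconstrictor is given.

Her answer will depend chiefly on the maneuver she selects. Oscillometry shows a loss of roughly 3% in such animals, and a partial pressure–volume loop roughly 6%. A full-range loop beginning with gas-free lungs shows about 35%. Peak pressure cannot explain the contrast, because both loops reach 40 cmH₂O. The likely explanation is that degassing equalizes starting air volume, whereas a fixed starting pressure does not. Negative findings from the smaller maneuvers therefore leave a large deficit entirely possible.

The full-range measurement should be the primary outcome, performed last because it is terminal. The deeply anesthetized mouse is ventilated with pure oxygen for about five minutes, and its airway is sealed for a similar period. The lungs are slowly filled to 40 cmH₂O and emptied to −10 cmH₂O. Compliance is the deflation slope, ΔV/ΔP, within a consistent linear window near 3–7 cmH₂O.

Even after prolonged exposure, a reduced slope does not prove remodeling, since airspace fluid could also lower it. The magnitudes given rest on female BALB/c mice in one laboratory, so other animals call for a pilot.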